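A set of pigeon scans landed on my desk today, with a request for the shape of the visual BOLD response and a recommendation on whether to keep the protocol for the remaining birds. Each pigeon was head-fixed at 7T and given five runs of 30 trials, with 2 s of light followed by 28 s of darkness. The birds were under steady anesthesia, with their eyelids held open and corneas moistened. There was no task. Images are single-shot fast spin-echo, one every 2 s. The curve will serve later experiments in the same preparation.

Long dark gaps cause trouble when an awake, habituated pigeon has nothing to wait for. It closes its eyes and dozes, so some lights go unseen. In that case I would arrange overnight water restriction and a sip with each light. These birds, however, are anesthetized with their lids held open. Light reaches the eye on every trial, and there is no attention to sustain. Ordinary passive stimulation and averaging are right, so I will proceed as follows.

1. I will confirm that the effective echo time was near tissue T2, about 42 ms, and inspect the images for artifacts.
2. I will mask out the eyes and run motion correction.
3. I will find the responsive entopallium in the first run, then set that run aside so that voxel selection does not inflate the amplitude.
4. From the other four runs, I will extract and detrend the regional signal, convert each trial to percent change from the 2 s before onset, and average the 120 trials for each bird.
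5. I will fit that average with the 2 s boxcar convolved with h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)], where g(t; α, β) = β^α·t^(α−1)·exp(−βt)/Γ(α). My starting values will be α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25. The undershoot is hard to pin down, so I will bound it using pilot data.
6. I will inspect the residuals, compare early and late runs, and report peak height, peak time and width at half maximum.

Those starting values describe awake birds, and anesthesia can alter both size and timing, so I will let the main lobe move freely. Since the later experiments use the same preparation, this is the curve they need. I will recommend keeping the protocol.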